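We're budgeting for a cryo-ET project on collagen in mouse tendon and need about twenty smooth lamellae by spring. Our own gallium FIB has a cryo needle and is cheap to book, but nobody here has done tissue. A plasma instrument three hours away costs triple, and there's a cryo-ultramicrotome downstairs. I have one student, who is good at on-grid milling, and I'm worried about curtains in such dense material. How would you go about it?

I would use your own gallium FIB for serial lift-out from high-pressure frozen tendon, and reserve money for two or three plasma sessions. One good block gives many sections, so slow trenching is paid for only a few times. Plasma mainly speeds up bulk removal and does not guarantee smoother lamellae.

Vitrification worries me more than curtains, since unmineralised tendon is fairly uniform. I would proceed like this:

- Start with tail fascicles about 100 µm thick, if the biology allows. Freeze them fresh in the shallowest carriers that fit, with 20 percent dextran in buffer as a starting filler, and record the fibre direction.
- Use the microtome to trim to the tissue and leave a flat face, which cuts milling time and curtains. Check a few sections for crystalline ice by electron diffraction.
- Give your student four to six practice sessions, ideally with a visit to a lift-out lab, because attachment is the main new skill.
- Cut sections about 4 µm thick and attach them on both sides. Cap their tops with about 20 seconds of GIS platinum, since polishing through a bare top can leave grooves that seed curtains. Smooth the leading face at 1 nA, coat it with platinum, and step down from 1 nA to 30 to 50 pA, finishing at 150 to 200 nm. The cap's benefit varies between labs, so compare curtaining with and without it during practice.

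For budgeting, assume half the sections survive. That means about forty sections, or four to five runs of two to three days. With practice and contingency, allow roughly 25 FIB days, plus freezing and TEM time. Take the first batch right through to tomograms, and settle the orientation early, as fibrils lying in the lamella plane show the 67 nm repeat best.

Set a checkpoint about eight weeks in. Move to the plasma instrument if trenching takes more than a day per block, or sooner if its staff routinely do tissue, since that experience could justify the price. Cryosections alone are a fallback for rough fibril organisation, but compression makes them unreliable for spacing and diameter.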